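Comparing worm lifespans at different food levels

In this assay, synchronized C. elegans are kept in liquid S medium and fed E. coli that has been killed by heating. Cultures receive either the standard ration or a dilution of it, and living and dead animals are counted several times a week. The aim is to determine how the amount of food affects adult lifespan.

1. By default, feed larvae a proven ration, then wash and distribute them among rations as young adults. Diluting from hatching can cause dauer arrest at just twofold, a far smaller margin than live food allows.

2. Standardize heating time, temperature, storage and worm density, because all may affect that margin. Check for surviving bacteria after any rearing on live food.

3. Before restricting larvae, try your batch at 200, 100, 75, 50 and 25 percent of standard alongside live-food controls. Evidence for the twofold limit is sparse, so measure your own.

4. Log maturation each day for about a week. Confirm suspected dauers by survival in 1 percent SDS, since they can be mistaken for slow growers.

5. Set dates only for rations that bring nearly everyone to adulthood, because scoring rare escapers biases survival. Otherwise, feed more or restrict adults only. Peptone can shorten life and live bacteria can metabolize test compounds, so both substitutes have costs.

6. Confirm adulthood before scoring any group, and recheck each batch, because preparations vary.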